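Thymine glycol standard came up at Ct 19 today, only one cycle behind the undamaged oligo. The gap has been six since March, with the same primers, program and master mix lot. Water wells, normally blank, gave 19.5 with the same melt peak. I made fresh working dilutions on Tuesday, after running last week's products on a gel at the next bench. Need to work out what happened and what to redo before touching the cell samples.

This is almost certainly carryover of last week's PCR product. Water at 19.5 with the same melt peak means there's enough amplicon to account for most of the signal at 19. Copies contain no thymine glycol, so they amplify freely and hide the block. Tuesday's dilutions, or the water used for them, are my first suspects, followed by pipettes, then primers or mix. Primer dimer would usually melt differently, and a deteriorated standard wouldn't explain the blanks.

One thing to check against old runs is the undamaged oligo, now about 18. If it used to be much earlier, I also have a dilution error.

First I'll discard Tuesday's dilutions and the open water, clean the bench, racks and pipette exteriors with fresh 10% bleach for ten minutes, then rinse. Ethanol won't destroy amplicon. The cell samples stay closed.

Next is one diagnostic plate, set up away from the gel area with filter tips and pipettes that have never handled product. I'll run triplicate blanks with all fresh reagents, then swap in the old water, working primers and open mix one at a time, saving a little of each before the clearout. Another set gets fresh reagents with my usual pipettes. Whichever comes up identifies a source. Both standards go on too, newly diluted from stock and added last.

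If even the fresh blanks amplify, I'll reorder primers and set up in another room. If blanks are clean but the gap stays small, the lesion stock probably got contaminated on Tuesday and needs replacing with an unopened aliquot or a new synthesis.

Today's run is void, and anything else set up since the gel needs repeating. I can start the samples once blanks are negative and the six cycle gap is back on two runs. From now on, standards go into single-use aliquots and products get opened elsewhere. A dUTP/UNG mix would help prevent a repeat, though it won't remove existing product made with dTTP.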